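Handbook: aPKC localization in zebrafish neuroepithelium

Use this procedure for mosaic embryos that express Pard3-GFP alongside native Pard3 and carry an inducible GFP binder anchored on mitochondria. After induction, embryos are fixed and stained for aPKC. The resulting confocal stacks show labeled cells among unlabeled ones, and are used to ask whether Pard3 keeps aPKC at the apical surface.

Each stack captures one moment after a scaffold is pulled from assembled complexes, which may collapse despite the native protein.

1. Fix as induction ends, then hourly, because displaced partners can return within an hour.
2. Stain total Pard3, because untagged molecules may be dragged along.
3. Read cytoplasmic aPKC in equal circles through successive cells on each side, because disruption can reach unlabeled neighbors. Use the distant plateau as baseline.
4. Compare with uninduced and binder-only siblings, because this behavior is known from fly Dishevelled and needs checking here. Mutants cannot substitute, since they may have adapted.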